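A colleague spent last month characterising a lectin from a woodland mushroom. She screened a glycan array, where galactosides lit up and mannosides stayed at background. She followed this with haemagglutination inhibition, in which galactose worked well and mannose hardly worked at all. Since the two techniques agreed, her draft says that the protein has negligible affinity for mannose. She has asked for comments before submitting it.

The conclusion outruns the evidence. A second site that buries mannose's anomeric hydroxyl would reject the printed glycosides and leave agglutination untouched, yet could rival the galactose site in affinity. She should titrate each free sugar into the lectin by calorimetry, subtract sugar-into-buffer heats and compare dissociation constants, repeating any flat run at a different temperature. Mannose binding that survives saturating galactose in both cell and syringe would indicate independent sites. Until then, she can say only that immobilised mannosides were not bound, free mannose competed poorly, and its affinity remains undetermined.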